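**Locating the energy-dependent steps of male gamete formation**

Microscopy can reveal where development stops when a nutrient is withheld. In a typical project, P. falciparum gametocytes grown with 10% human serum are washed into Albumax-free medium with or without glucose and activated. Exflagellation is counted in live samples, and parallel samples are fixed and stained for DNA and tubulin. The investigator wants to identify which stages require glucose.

A hurried serum-free comparison can blame glucose for defects caused by missing serum, since exflagellation without serum is unreliable however much glucose is present. Ordinary 10% serum, however, supplies enough glucose to prevent the arrest. Wash and activate both groups in 0.1% human serum (10 µL per 10 mL). Its roughly 5 µM glucose lies far beneath the half-maximal requirement of about 100 µM. This guidance derives from one strain, so before interpreting images, verify in three independent cultures that exflagellation is full with glucose and absent without it.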